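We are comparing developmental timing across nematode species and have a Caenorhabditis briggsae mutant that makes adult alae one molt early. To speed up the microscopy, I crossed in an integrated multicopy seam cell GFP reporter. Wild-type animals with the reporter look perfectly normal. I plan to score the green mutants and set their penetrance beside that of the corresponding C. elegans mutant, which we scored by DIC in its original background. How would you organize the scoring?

Begin with the C. briggsae mutant as it was before the cross. Your planned comparison changes both species and reporter, so a difference could come from either. In C. elegans lin-42 nulls, some multicopy hypodermal reporters nearly eliminate early alae, while another expressed in the same tissue leaves them intact. Whether this happens in your species or mutant is unknown, so your reporter needs its own test. Healthy wild-type carriers cannot provide one, because they have no early alae to lose.

Raise marked and unmarked mutants together, uncrowded and continuously fed. Follow a few individuals through their molts to establish a staging landmark in this species. Then examine both strains by DIC, recording whether each animal has no alae, partial alae or complete alae. Apply Fisher's exact test to the any-alae and complete-alae fractions.

Twenty or so per strain will catch gross suppression, but you need about 100 to estimate a fraction near one half within ten percentage points. If the reporter shifts either measure, reserve it for counting cells and base the species comparison on unmarked animals.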